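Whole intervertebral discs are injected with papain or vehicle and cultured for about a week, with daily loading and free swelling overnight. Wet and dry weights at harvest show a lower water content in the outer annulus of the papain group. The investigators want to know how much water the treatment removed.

Each final water content is the fresh value plus a change during culture. Subtracting groups cancels the fresh value:

papain − vehicle = papain change − vehicle change.

Control outer annulus can swell in medium, making this negative even when treated tissue stays near native hydration. To separate the terms, randomize discs from the same animals to sampling on dissection day, and subtract their value from each cultured group's. Only papain values below day 0 support dehydration. Evidence for this swelling is thin and varies between laboratories, so check it with a fresh-versus-vehicle pilot.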